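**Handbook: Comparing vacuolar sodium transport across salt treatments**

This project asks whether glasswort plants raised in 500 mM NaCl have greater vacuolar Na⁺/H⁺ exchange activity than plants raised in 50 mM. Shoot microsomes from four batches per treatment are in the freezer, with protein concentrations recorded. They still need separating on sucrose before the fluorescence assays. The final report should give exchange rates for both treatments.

1. Run microsomes from each treatment on continuous 20–45% (w/w) sucrose (100,000 × g, 14 hours, 4°C). Salicornia bigelovii tonoplast bands at an estimated 26–31%, so rates from the customary band above 22% could describe an unrepresentative minority.
2. Measure sucrose and V-ATPase across twelve fractions, because your material's peak may differ.
3. Set layers just either side of the measured peaks and collect between them, so both treatments contribute most of their tonoplast.
4. Confirm proton pumping before comparing exchange, since blots cannot establish activity.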